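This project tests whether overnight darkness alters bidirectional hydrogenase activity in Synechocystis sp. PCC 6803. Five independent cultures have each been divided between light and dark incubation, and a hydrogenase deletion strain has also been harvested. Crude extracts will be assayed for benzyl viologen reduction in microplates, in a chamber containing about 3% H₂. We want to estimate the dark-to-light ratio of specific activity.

**Preparation.** Every extract will undergo anoxic desalting and then receive reduced glutathione. An oxygen-free workspace does not guarantee sustained activity: omitting these steps can sacrifice about half the maximal rate and end the useful trace near 30 minutes. Curve fitting cannot repair that loss.

Each 5 mL column will receive 25 mL of anoxic buffer (50 mM phosphate, pH 6.8, 10% glycerol), followed by 0.5 mL of cleared extract. Protein will be eluted in approximately 2.5 mL, quantified, and set to 0.5 mg/mL with 2.5 mM reduced glutathione made that day.

**Validation.** The expected gain rests on technical replicates in a single species, and its mechanism is unsettled. We will begin by dividing one extract among no treatment, desalting, and desalting with glutathione. We will also test whether maintaining 2.5 mM glutathione in the final reaction prolongs activity, then fix one procedure for all samples.

**Measurement.** Extract will be diluted elevenfold into H₂-equilibrated buffer at 30°C, with benzyl viologen at a final 1 mM. We will monitor 545 nm for 200 minutes, using protein amounts that keep readings linear. Standards reduced with titanium(III) citrate will share the plate and fill volume.

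**Controls.** Neither glutathione alone nor deletion-strain extract should generate color. Deletion-strain extract will also be mixed with already reduced viologen to assess reoxidation, since a plateau need not indicate inactive enzyme. Samples accidentally exposed to air will be replaced, because even 10 mM glutathione restores only part of their activity.

**Calculation.** Net activity in µmol H₂/min/mg will equal (blank-corrected ΔA/min × reaction mL) ÷ (2 × absorbance per mM × mg protein in the well). Because lags distort early slopes, the fastest 30-minute interval will be primary, with 0–30 and 120–150 minutes also reported. We will average technical replicates and calculate the geometric mean of the five paired ratios with its confidence interval. We will not assume H₂ saturation.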